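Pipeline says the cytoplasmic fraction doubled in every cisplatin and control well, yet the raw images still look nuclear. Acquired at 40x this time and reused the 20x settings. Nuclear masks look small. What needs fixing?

The pixel-based segmentation settings almost certainly need rescaling. With the same camera and binning, nuclei at 40x are twice as wide and four times the area, so the 20x settings can split them or capture only their bright cores. The cytoplasmic region then includes real nuclear signal, which raises the fraction in every well, controls included. You should only need to reanalyze.

Confirm the pixel size in both sets of metadata, since a binning change alters the factor. If it has halved, double every length, including minimum and maximum nuclear diameter, smoothing, declumping distance, adaptive threshold window, background subtraction radius and ring width. Multiply area limits by four. If the software works in microns, correct the calibration instead. Any illumination correction also needs to come from 40x images.

Before running the whole plate, overlay the outlines on a few control and cisplatin fields. Each nucleus should have one mask reaching the edge of the DNA stain. If the masks are whole but still too tight, lower the threshold and check for an erosion step, as a fixed intensity cutoff won't transfer between objectives. Start the cytoplasmic ring about 1 µm outside the nucleus, make it 1 to 2 µm wide, and keep it within the cell and off neighboring nuclei. Cisplatin can enlarge nuclei, so leave room in the upper size limit, and exclude condensed or fragmented ones.

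If the masks fit and the fraction remains high, check background subtraction, because leftover background inflates a dim cytoplasm disproportionately. Hand-drawn regions on about 20 cells, with a cell-free background subtracted, will quickly show whether the pipeline is right. Controls should return close to their 20x values. Should thresholding remain unreliable, segment the nuclei with StarDist or Cellpose.

Then rerun all wells with identical settings and save them as a separate 40x pipeline. Don't rescue the current numbers by normalizing to control, since the nuclear contamination could hide a real cisplatin effect.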